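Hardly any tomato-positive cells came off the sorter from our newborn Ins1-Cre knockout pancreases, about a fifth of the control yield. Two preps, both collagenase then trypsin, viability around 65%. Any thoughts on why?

My best bet is that the knockouts really have fewer beta cells, since controls went through the same prep. Next is that mutant cells are more fragile, as 65% viability suggests a harsh digest. Also check that reporter copy number matches and that dimmer or smaller cells aren't missing your gate.

Sections will settle it fastest. Compare tomato and insulin area in three undigested pancreases per genotype. If tomato area is down similarly, the loss is biological, so stain for Ki67 and cleaved caspase-3, including at E17.5, and pool pups for sorting.

If it's normal, shorten the collagenase step and replace trypsin with about 5 minutes of TrypLE or Accutase at 37°C. Add DNase, keep cells cold in 2% serum afterward, and use a 100 µm nozzle. Record tomato-positive cells among dead events too, though ruptured cells lose the signal.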